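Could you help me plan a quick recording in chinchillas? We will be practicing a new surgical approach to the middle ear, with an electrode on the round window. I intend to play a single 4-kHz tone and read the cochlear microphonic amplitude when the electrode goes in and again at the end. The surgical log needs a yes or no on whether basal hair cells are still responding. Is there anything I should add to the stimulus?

A round-window electrode records a vector sum of hair-cell currents, dominated by the cochlear base, so a single tone gives only a broad view. That becomes a difficulty when you need to locate damage. You then add a suppressor and subtract responses, and spacing matters, because a suppressor near the probe leaves a small residual and the residual reflects the suppressor's place.

Your log asks only whether basal hair cells respond. The microphonic to one tone is enough for that, and you have no residual to lose in noise or assign to a place.

1. Seat the electrode on the round window and wick away pooled fluid. Keep the electrode and sound tube in the same positions throughout, so that the two readings are comparable.

2. Play the 4-kHz tone at a fixed, modest level and average the responses with the same stimulus polarity. Adding responses to opposite polarities would cancel the microphonic.

3. Extract the amplitude and phase at 4 kHz, then repeat the recording. Estimate noise from half the vector difference between the repeats.

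4. Check that the starting response stands clearly above noise, with more than 6 dB as a reasonable working margin. If it doesn't, improve electrode contact or average for longer.

5. Block the sound tube briefly while still driving the speaker. The response should fall away, showing that it isn't electrical pickup. Unblock the tube afterward.

6. Record again with identical settings at the end of surgery. If the response has vanished, check for fluid, a shifted electrode or disturbed sound conduction before blaming the hair cells.

Keep your single-tone stimulus as planned. If the final microphonic clearly exceeds noise, enter a yes in the log.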